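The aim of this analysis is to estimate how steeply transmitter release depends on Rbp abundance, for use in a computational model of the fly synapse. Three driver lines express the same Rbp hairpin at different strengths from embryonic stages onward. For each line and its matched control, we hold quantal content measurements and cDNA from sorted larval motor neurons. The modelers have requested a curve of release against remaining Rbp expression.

A curve fitted to Rbp alone could credit it with the effects of several missing proteins. Sustained Rbp RNAi can cut unc-13 mRNA by about half and also depress cac and Rim, which off-target predictions would not reveal. We will therefore quantify all four transcripts as primary outcomes in every line, normalized to stable references and matched controls. Partners will count as preserved only where confidence intervals exclude a meaningful decrease. Any declines will be checked by staining. If partners fall, we will label the curve as describing joint depletion and withhold an Rbp-specific parameter until they are restored experimentally.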